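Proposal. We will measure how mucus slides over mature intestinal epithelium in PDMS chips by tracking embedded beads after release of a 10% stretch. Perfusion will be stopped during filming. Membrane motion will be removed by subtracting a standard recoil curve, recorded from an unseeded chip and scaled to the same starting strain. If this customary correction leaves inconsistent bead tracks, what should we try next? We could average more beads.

Review. Background flow is the first suspect in bead tracking, but your perfusion will be off. More troubling is a correction borrowed from a bare structure and matched only in amplitude. Two assemblies can deform equally yet return at different rates, because a soft coating may dissipate considerable energy while storing little.

If your epithelium delays the membrane, the standard curve will run ahead of it. Beads that merely ride along will seem to lag, and you will report sliding that never occurred. Averaging cannot remove that bias.

Mature Caco-2 epithelium can lengthen the recoil time constant from about 0.7 s to 1.0 s with no resolvable effect on static stretch, probably through damping. Since other groups' results are inconsistent, test for this next. Follow membrane landmarks at ten or more frames per second for at least five seconds after release, and fit an exponential. Trypsinize for an hour, confirm that the cells are gone, and repeat on the same pneumatics. A gap beyond scatter would give you a contact-free index of integrity, and would mean that the curve may vary with each culture's health. In that case, subtract membrane motion measured in the same film as the beads.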